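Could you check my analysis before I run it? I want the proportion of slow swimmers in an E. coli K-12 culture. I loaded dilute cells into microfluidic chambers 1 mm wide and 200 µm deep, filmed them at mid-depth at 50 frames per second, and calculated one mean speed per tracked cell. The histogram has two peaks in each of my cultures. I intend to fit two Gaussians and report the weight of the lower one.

Go ahead with that fit. Per-cell scores can overstate the slow fraction in cell-sized traps, where capable swimmers alternate between vigorous motion and long slow spells. There, you would need each cell's sliding-window fluctuation amplitude to separate time spent slow from cells that stay slow. Your cells were tracked about 100 µm from the floor and ceiling, so that tight confinement is absent. Fit two Gaussians to the mean speeds from each culture, take the lower component's weight as the slow fraction, and report its mean and spread across cultures.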